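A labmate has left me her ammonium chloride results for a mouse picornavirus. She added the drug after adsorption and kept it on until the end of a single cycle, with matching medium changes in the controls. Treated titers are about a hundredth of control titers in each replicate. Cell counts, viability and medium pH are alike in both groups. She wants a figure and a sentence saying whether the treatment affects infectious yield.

Before I plot this, is there any reason to distrust a drug left on for the whole infection? There would be if the yield were normal and she wanted to call acidification unnecessary. Continuous exposure can miss inhibition that appears when the same dose first arrives during exponential growth, so a negative result would need other start times.

Her titers, though, are down about a hundredfold. The schedule has plainly revealed an effect, and there is no negative result to question. The usual comparison answers what she asked, with no further cultures needed.

I will take log10 of each titer, subtract the matched control within each independent experiment, and report the mean difference with its confidence interval. The figure will show the individual pairs on a log axis, with viability alongside, since that argues against simple cell loss.

My sentence will read, "Ammonium chloride present from the end of adsorption reduced single-cycle infectious yield roughly a hundredfold without a detectable loss of cell viability." That states the effect without assigning it to a particular step.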